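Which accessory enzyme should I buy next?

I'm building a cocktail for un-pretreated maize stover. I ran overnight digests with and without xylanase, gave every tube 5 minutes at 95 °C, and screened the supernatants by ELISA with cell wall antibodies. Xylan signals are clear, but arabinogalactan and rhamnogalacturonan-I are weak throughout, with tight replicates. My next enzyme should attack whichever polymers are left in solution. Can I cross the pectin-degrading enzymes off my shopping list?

**Best answer**

Keep them on the list until you have repeated the digests without the 95 °C step. Raw grasses shed pectic arabinogalactans even into plain buffer, and that much heat can wipe out a large part of the soluble arabinogalactan and rhamnogalacturonan-I signal. Your controls were heated too, so their agreement cannot reveal this.

The likely cause is precipitation of protein-linked glycans, so spinning before boiling probably won't help. There is no correction factor for your existing plates. Here is the rerun.

1. Set up your digests, enzyme-only blanks and two replicated sets of stover without enzyme. Heat just one of those control sets as before.
2. Put everything on ice for 5 minutes, then spin at 4,000 × g for 15 minutes at 4 °C.
3. Filter the liquid cold through low-binding 0.2 µm membranes. Snap-freeze single-use portions for storage at −80 °C, and lyophilize any that need concentrating.
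4. Use one portion to measure total sugar, and thaw the rest on ice when you are ready to coat.
5. Coat at one shared dilution to compare release. For composition, dry down 300 ng of glucose equivalents per well.
6. Check whether the xylanase resumes work during drying. Add a little soluble xylan to clarified control liquid, split it, and add enzyme to half just before coating. If that half reads lower, take xylan readings from a heat-inactivated portion and pectic readings from an unheated one.
7. Confirm digestion with a reducing-sugar assay, because short xylan fragments wash off plates.

Now compare the two control sets for each antibody group, and trust heating only where they match within replicate scatter. Do this yourself, since the evidence is thin and the loss may depend on the buffer, including any added albumin. If the unheated digests show strong pectic signals, those enzymes remain worth testing. If the signals stay weak, you have better grounds for giving them low priority.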